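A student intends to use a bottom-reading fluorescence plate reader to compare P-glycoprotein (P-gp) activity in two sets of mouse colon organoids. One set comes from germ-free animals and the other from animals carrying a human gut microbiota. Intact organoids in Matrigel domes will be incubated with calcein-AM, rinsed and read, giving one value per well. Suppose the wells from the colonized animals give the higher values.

Question 1. Do the higher values show weaker P-gp activity?

No. Calcein-AM lights up only after esterases cleave it, so loading and hydrolysis also set the signal. These organoids are usually apical-in, pumping into a closed lumen that the reader measures along with the cells. Under the microscope, colon organoids from such colonized mice look brighter than germ-free ones, yet the animals' colon tissue has more P-gp.

Question 2. What should the student do?

She should report fluorescence as fluorescence, noting that it cannot separate hydrolysis from efflux. She should also compare the gap between groups with and without a saturating dose of a selective P-gp inhibitor, at identical reader settings. For function, she could try inhibitor-sensitive transport across organoid-derived monolayers using rhodamine 123, which needs no activation.

Question 3. Is that sure to settle the matter?

She can rely on the logic of the inhibitor check: a surviving gap means something besides P-gp contributes. The monolayer assay is only a starting point and may need adjusting. With the plate values alone, she should enter the P-gp difference as unknown.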